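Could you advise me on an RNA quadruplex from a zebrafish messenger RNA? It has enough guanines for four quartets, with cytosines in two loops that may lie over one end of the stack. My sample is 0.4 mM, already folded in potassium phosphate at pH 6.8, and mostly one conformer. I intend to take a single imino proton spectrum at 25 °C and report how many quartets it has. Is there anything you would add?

I would add an acid titration of that same tube. In one brominated DNA quadruplex, a quartet covered by cytosines gives no imino signal around your pH, so four layers look like three. Whether RNA does this is unsettled, but your loops call for the comparison.

Take your planned spectrum, then repeat it at about pH 6, 5.5, 5 and 4, staying at 25 °C. Do not heat and refold between steps, as that can alter the conformer mixture.

Follow the aromatic peaks as you go. H8 lines that merely shift or sharpen are acceptable. A fresh set suggests another fold, whose count you should not assign to your neutral RNA.

Should the spectra stay the same, use the pH 6.8 count. Should the same fold, at the same population, gain imino intensity, check through assigned H1–H8 NOEs that the gain comes from quartet guanines, since acid can also expose loop iminos. Then take the spectrum with the fullest quartet signal, divide that conformer's total Hoogsteen imino area by four times its one-proton area, and report that number.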